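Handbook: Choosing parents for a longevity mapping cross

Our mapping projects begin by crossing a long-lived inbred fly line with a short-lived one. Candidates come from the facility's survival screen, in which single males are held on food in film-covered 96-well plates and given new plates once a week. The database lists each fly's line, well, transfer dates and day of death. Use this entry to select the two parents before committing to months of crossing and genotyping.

Do not simply take the top and bottom lines. Droplets build up in sealed wells and seem to cause accidental deaths, to which some lines are more prone. A cross based on this ranking could end up mapping tolerance of wet housing.

1. Recount each line's deaths by plate age. For each day after a transfer, calculate deaths that day divided by flies alive when the day began. True ageing should not reset with a new plate, so a recurring rise and fall is a warning.
2. Retest all candidates with fresh plates on Mondays, Wednesdays and Fridays. This is the decisive step, because lines that fail under weekly handling can survive better at 2–3 day intervals. Allow about eleven transfers per four weeks, and shorten the candidate list to fit.
3. Stay with 96 wells and about 170 µL of food in each, cooled and surface-dried before the film goes on. Larger wells are no substitute for transfers and may be worse late in life.
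4. Move flies by aspirator through cross-shaped slits, retaining well positions, so that records stay linked and no anesthetic is needed.
5. Even out temperature with fans and uniform lighting to discourage condensation. Note droplets and wet or trapped corpses at each move, since these help explain suspect deaths.
6. Include replicate weekly plates and conventional vials for the entire retest, covering every line and sex you will score. A one-week check can miss losses among older flies.
7. Choose parents whose difference holds with frequent changes and in vials. Set aside pairs whose gap shrinks, as it may reflect housing. Score all offspring at the interval the most sensitive line requires.

This guidance rests on males of only a few strains. Water is a suspected cause, and frequent replacement may not remove every housing death. No general correction factor exists for the old rankings, which is why the retest is needed.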